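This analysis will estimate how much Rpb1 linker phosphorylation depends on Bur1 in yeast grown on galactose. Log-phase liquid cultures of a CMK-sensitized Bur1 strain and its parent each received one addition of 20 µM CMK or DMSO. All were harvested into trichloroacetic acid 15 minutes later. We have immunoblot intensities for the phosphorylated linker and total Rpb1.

CMK inhibition in liquid can begin wearing off within one cell cycle, roughly 60–90 minutes. Longer experiments therefore call for redosing every 20–30 minutes or, to test growth, spotting dilute cells on 10 µM CMK agar, where arrest can last days. Our samples were quenched at 15 minutes, before recovery is expected, so the standard analysis applies. We will divide linker signal by total Rpb1, calculate each strain's CMK-to-DMSO ratio, and compare strains. Because findings vary between laboratories, we will verify that the signal falls specifically in our sensitized strain.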